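Anyone engineering yeast would expect two helpful changes to be better than one, and it is worth your knowing why they may not be. Two enzymes that each boost a pathway when fixed to fat droplets can together do worse than the better one alone. They are probably jostling for room.

People who count DNA breaks under the microscope meet a related difficulty. They attach dye-bearing nucleotides to the broken ends, but plain nucleotides in the recipe probably get there sooner, so breaks go unseen. Either way, a well-meant addition seems to occupy places needed by something else.

That brings me to your proposal.

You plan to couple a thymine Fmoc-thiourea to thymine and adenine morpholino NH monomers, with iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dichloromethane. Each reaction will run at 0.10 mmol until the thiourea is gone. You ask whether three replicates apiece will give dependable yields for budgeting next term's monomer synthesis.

Your carbodiimide intermediate is as finite as that droplet surface or those DNA ends, and TMP is the well-meant addition. It is a secondary amine, and its methyl groups do not stop it from competing with a morpholino. Its adducts will be your principal side products. The replicates might agree beautifully while all being low, and you would budget weeks for making monomer that you need not waste.

Change the base before you replicate anything. Merely trimming the TMP leaves it competing, so use N-ethylmorpholine, whose tertiary nitrogen cannot form a stable adduct. Plenty of it improves the yield and does not remove Fmoc. Compare roughly 5, 10 and 20 equivalents, measuring dimer itself, and run your triplicates at the loading where the yield flattens.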